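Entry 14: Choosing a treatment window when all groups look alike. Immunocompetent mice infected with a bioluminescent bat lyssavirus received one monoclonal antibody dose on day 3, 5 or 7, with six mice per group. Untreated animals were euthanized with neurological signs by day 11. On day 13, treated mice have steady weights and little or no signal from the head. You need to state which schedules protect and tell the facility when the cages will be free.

Keep the cages for months. One dose may only postpone disease, even in immunocompetent mice, because virus can persist at the inoculation site while head scans look clear. Counting survivors now could greatly overstate protection.

1. Extend follow-up first, since this matters most. Deaths can occur beyond two months in intact mice and around three months in mice lacking CD4 T cells. Maintain humane endpoints throughout.

2. Image each animal's inoculation site, spine and brain repeatedly. New or rising brain signal can precede illness by days.

3. Measure antibody half-life and calculate the fraction remaining as 0.5^(days since dosing/half-life). Watch closely two to three weeks after dosing. With a 13-day half-life, virus can surge while about half to one third remains. Getting through that window does not exclude relapse.

4. Compare long-term survival for each dosing day separately. Confirm by imaging that your schedules span the periods before and after nervous system invasion. Expect earlier treatment to do better, but test that expectation.

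5. Add treated mice lacking adaptive immunity to show how much delay the antibody provides without it. If intact mice rebound at a similar time, host control has probably failed.

6. Test an equally neutralizing antibody with disabled Fc effector functions. Losing these functions can sharply reduce survival, so neutralization potency alone predicts poorly.

7. Check final survivors by quantitative RT-PCR. Imaging can miss burdens below roughly 10,000 viral transcripts per microgram of brain RNA, and healthy mice can retain viral RNA beyond four months.

With six mice per group, even a large survival gap can arise by chance, so use Fisher's exact test and be wary of an apparent advantage for later dosing. Findings vary among laboratories, so verify these patterns with your own virus, antibody and dose. They may not apply with repeat dosing or vaccination, and they never support delaying prophylaxis in exposed people.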